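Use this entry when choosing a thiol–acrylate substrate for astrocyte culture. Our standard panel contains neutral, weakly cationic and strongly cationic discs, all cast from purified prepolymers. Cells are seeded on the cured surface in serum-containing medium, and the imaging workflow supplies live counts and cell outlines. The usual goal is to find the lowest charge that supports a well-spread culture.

1. Prepare rinse-only, ethanol-only and dialyzed sets of every formulation. Rinsed gels can inhibit colonization, probably through residues, and strong charge can mask this enough to appear essential.
2. Dialyze that set after curing for several days in excess water, renewed daily. This is the key step, because prepolymer purification does not clean the finished network. Extend it until neutral-gel counts plateau.
3. Give the dialyzed and ethanol-only sets one hour in 70% ethanol, which disinfects but may also extract material.
4. Wash all discs three times in sterile PBS and equilibrate in medium for one hour at 37°C. Recheck stiffness and swelling on spares, since esters can hydrolyze.
5. Seed all sets together with plastic controls. Count after a few hours for attachment, then record density and shape at days 3 and 7, since numbers can recover without spreading.
6. Compare cationic-to-neutral density ratios and test the charge-by-purification interaction by two-way ANOVA on biological replicates. Neutral recovery that brings the ratio near one means charge is dispensable. Repeat for each cell type, because evidence of generality is thin.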